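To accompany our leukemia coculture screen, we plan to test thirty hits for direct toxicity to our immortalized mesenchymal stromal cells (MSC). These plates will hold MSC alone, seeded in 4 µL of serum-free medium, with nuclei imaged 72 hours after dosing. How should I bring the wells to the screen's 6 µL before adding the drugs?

You will be adding liquid to a living layer whose integrity determines the count. If a layer lifts, lost cells can be mistaken for drug toxicity. In cocultures, primary leukemia cells added in fresh medium can detach MSC, which is why they are suspended in stroma-conditioned medium.

That problem requires the leukemia cells, however. Stroma-only wells stay intact, and those are all your plates will contain.

Gently add 2 µL of fresh serum-free medium the day after seeding. Add the drugs in minimal volume 24 hours later, image as planned, and compare MSC counts with vehicle wells on the same plate.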